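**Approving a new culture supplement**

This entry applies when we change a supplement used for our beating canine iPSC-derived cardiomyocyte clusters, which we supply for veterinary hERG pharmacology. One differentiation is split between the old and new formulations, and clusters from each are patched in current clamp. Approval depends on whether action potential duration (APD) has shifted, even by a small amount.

1. Collect one to two minutes of undriven activity with zero holding current. This matters most, because stimulation can conceal an APD shift, probably by starting beats before late-diastolic voltage differences emerge.
2. Stimulate at 1 Hz for about a minute, then lower if intrinsic rhythm allows. If natural beats break through, take the slowest rate controlling both groups. This supplies the rate-matched comparison.
3. Log the share of clusters following each rate. Rapid stimulation sheds those with long APDs, leaving deceptively similar groups.
4. In both modes, average APD90, cycle length, take-off potential and peak upstroke velocity over at least ten successive stable beats. A more positive take-off with a slower upstroke points towards a diastolic change.
5. Test spontaneous and paced APD90 at 0.025 each, since both are planned endpoints.
6. Withhold approval if only spontaneous APD shifts, and compare clusters of similar cycle length, because slower beating itself usually lengthens APD.
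7. Repeat any such discrepancy in another differentiation. The rationale comes from sparse work on human variants and may not carry over to canine cultures.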